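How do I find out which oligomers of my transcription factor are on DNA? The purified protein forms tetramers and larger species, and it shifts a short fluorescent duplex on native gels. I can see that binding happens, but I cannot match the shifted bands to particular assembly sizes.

Your duplex is short and labelled, so it could mark an oligomer while barely changing its mass. Despite reacting poorly with duplex DNA, glutaraldehyde can keep such probes with protein in SDS. Fix the mixture mildly (try 0.025% for 20 minutes), run unheated samples on SDS-PAGE at 4°C, scan for fluorescence, then stain for protein. Position gives the approximate size that native gels obscure, and fluorescence shows which oligomers carry DNA. This is established only for p53, so first compare fixed, unfixed and probe-only lanes.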